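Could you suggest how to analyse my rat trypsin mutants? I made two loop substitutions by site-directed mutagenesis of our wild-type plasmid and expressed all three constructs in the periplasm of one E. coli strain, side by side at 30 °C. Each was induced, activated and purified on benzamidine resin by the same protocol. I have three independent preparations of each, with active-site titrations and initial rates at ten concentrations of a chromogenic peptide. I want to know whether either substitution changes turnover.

You can compare these enzymes directly. With a disulphide-rich protease, I first check how each protein was made, because codon usage and expression temperature can shift apparent kcat severalfold without any amino acid change, even after purification on an inhibitor resin. That matters when, for example, a codon-optimised mutant is compared with a native-gene parent grown at another temperature. Your mutants came from the parent plasmid and were grown alongside it, so the standard analysis applies.

1. Fit each preparation separately to v = Vmax[S]/(Km + [S]). If rates decline at high substrate, use v = Vmax/(1 + Km/[S] + [S]/Ki).
2. Divide each Vmax by its titrated active-site concentration to obtain kcat.
3. Check that Km lies well below your highest substrate concentration and any fitted Ki. Otherwise, give more weight to kcat/Km.
4. Report mutant-to-parent ratios with confidence intervals, treating the preparation as the replicate.

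A change that clearly exceeds the variation among preparations can be attributed to the substitution. You do not need new constructs.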